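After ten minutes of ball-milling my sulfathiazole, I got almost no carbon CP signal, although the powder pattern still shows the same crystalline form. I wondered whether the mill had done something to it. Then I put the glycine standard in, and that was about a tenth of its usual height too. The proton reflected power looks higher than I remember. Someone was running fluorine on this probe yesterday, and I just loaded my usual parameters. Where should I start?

Start with the proton channel's tuning and matching. Fluorine often uses the same probe channel, so it has probably been left tuned to fluorine, about 6% lower in frequency. Loading your parameters doesn't undo that, and it would explain both the reflected power and the lost CP. The weak glycine points to the instrument rather than the mill.

Stop pulsing at high power until this is fixed, since the reflected power can damage hardware. Then work through these with glycine spinning:

- Check the proton cable path for a leftover fluorine filter, diplexer or different preamplifier connection. Ask yesterday's user what they changed, including any probe switch or insert, and restore the normal arrangement.
- Open the proton tuning display with a wide sweep, because the dip may be tens of MHz away. Tune and match protons, then carbon, then recheck protons.
- Once the reflected power is low, measure the proton 90 degree pulse. If it is near its usual length, your old settings should work. If it is much longer, power is still being lost, so recheck the filters, connectors and amplifier routing.
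- Rerun glycine. If it is still weak with a normal proton pulse, reoptimise the CP match by stepping one channel's contact power, and check the carbon pulse calibration.

If you can't get a good dip, or the reflection is high or erratic only at full power, call the facility manager, as that suggests a bad connection or arcing.

When glycine is back to its usual height, put the sulfathiazole in and retune for that rotor. Milling can shorten the proton T1 and broaden lines without changing the crystalline form, so measure T1 and set the recycle delay to about 1.3 times that. You may find it runs faster than the unmilled powder.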